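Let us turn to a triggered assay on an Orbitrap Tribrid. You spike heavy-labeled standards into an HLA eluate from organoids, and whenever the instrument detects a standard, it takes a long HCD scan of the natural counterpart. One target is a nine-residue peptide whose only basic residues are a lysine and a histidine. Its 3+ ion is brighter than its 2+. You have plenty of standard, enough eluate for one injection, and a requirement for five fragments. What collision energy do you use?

The usual answer is to shave the default normalized collision energy from 30 to about 23, and the trouble is that this may be only half as far as you need to go.

Count the arginines, lysines and histidines, wherever they are, and leave out the N-terminal amine. We have two, against three protons. That ion is overcharged, and its extra proton probably helps cut the backbone with very little energy. Keep the ion, since it is bright, and make your first guess the mid-teens. The 2+ form belongs around 26 to 30.

You may object that five fragments must take more energy than one. But you are fragmenting a population of ions, and different ions break at different bonds. Several specific fragments can be abundant at half the default. If you push on until the precursor disappears, you risk destroying the long ones.

Now, these numbers come from an Exploris 480, and the gap of about ten units between charge states rests on thin evidence. So measure on your Tribrid.

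Infuse the standards in mixtures where no precursors share an isolation window. For each charge state, step from 4 to 42 in twos, with five scans per setting in random order. Start at 20 and you may never see the peak. Discard precursor-derived ions and fragments shorter than three residues. Average the replicates, rank the fragments at each energy, and take the energy where number five has its greatest absolute intensity.

Check that the signal drops on either side. Then divide that intensity by the fifth-ranked intensity at 30. A ratio of 1.5 or more, with p below 0.05 in a one-sided Welch's test, is a clear benefit. Finally, confirm the dominant charge by LC-MS, record reference spectra at your chosen energy, and use that energy for both the heavy and natural forms.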